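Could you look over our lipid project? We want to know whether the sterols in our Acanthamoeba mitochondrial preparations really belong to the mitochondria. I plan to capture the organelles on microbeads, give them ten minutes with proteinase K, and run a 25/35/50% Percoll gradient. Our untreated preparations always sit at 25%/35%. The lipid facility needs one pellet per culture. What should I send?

Most people would send the familiar band, but after digestion it may hold mainly other organelles' membranes, whose sterols you would credit to mitochondria. Expect intact mitochondria further down, at 35%/50%, probably because the protease detaches those light membranes. The beads have no bearing on the interface. Spin an undigested portion in parallel, recover both interfaces separately by side puncture, and check organelle markers and membrane integrity. Send the fraction richest in intact mitochondria, noting any remaining contamination. Only one strain is known to shift this way, so confirm it before extracting lipids.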